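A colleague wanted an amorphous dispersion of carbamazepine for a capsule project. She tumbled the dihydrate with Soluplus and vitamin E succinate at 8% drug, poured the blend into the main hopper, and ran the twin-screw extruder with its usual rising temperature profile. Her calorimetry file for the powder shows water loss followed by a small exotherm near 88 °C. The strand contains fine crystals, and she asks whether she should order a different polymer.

She should change the feeding order first. That exotherm suggests the drug becomes briefly disordered on losing water and then recrystallizes. In a preblend, both can happen before the polymer is fluid enough to take it up.

She should melt only polymer and plasticizer upstream, around 140 °C, and cool the melt to about 60 °C. A second feeder then delivers the fully hydrated drug immediately before a 90° kneading block, so it is mixed in while still disordered. Polarized light microscopy, against anhydrous drug processed identically, will show whether this helped.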